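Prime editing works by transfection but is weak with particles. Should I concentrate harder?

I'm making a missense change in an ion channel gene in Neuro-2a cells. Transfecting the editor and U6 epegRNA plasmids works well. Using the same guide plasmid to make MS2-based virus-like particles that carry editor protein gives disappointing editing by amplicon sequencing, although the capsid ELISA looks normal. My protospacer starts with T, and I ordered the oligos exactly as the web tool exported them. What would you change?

Count the bases in your cloned spacer first. If the tool stuck a G in front of that T, you have 21, and going back to 20 is the change I would make before any other.

Your transfection doesn't clear the guide, because those cells keep making RNA and editor and often tolerate the extension. Particles give them one small helping. An epegRNA already holds Cas9 less tightly than an ordinary guide, and a dangling G probably makes loading worse and may delay target opening. At a sensitive site you can end up with only a third to a fifth of the editing you could have had. Concentrating harder leaves each particle just as weak.

Here is what to do.

1. Clone the 20 bases directly before the PAM, T included. A protospacer that already began with G would also go in unchanged.
2. If you can, clone a second guide with G in place of the T.
3. Sequence the promoter junctions, because some vectors and overhangs slip in their own G.
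4. Add silent changes near your edit, if codons permit, to help it escape mismatch repair. Put just one MS2 hairpin in scaffold stem-loop 2, as extras can hurt. Do this for every version, including a 21-base control.
5. Make and concentrate all the preps side by side. Dose replicate wells across a range, matching particle numbers.
6. Harvest around day three. Efficiency is reads with the correct edit and no indel, divided by total aligned reads. Judge it where the curves are still rising.

If it's still poor, give recipient cells either guide plasmid or editor plasmid the day before the particles. Improvement with guide alone means guide is limiting. You can check packaging by RT-qPCR across the spacer and 3′ extension, divided by your ELISA particle count.

This advice rests on a handful of cultured-cell targets. Neither short design always wins, and starting bases may differ in transcription, so keep that control in.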